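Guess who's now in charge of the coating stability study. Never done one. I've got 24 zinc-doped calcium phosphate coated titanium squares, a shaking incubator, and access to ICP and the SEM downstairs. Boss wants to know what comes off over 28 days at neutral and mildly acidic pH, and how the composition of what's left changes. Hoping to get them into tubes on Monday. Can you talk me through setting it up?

I'd keep six squares unsoaked and use 18 for two pH values, three endpoints (days 7, 14 and 28) and three replicates.

1. Before Monday, make 50 mM Tris at pH 7.4 and 50 mM acetate at pH 5.5, adjusting both at 37 °C. Avoid PBS, which swamps released phosphorus and precipitates zinc. Confirm sample volume and detection limits with the ICP operator.

2. Acid wash polypropylene tubes and avoid rubber, which sheds zinc. Include three coupon-free blanks per buffer.

3. Dissolve the coatings from three unsoaked squares in dilute nitric acid for starting calcium, phosphorus and zinc. Keep three for SEM.

4. Put each remaining square face up in its own tube, with about 10 mL per square centimeter of coating, at 37 °C and 60 rpm.

5. Collect and replace all the liquid at 6 hours and days 1, 3, 7, 14, 21 and 28. Check pH on a separate portion, then acidify the rest to 2% nitric acid for ICP.

6. At each endpoint, briefly rinse the squares in water, dry them, run SEM-EDS (uncoated, in low vacuum), then dissolve the remaining coating for ICP.

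Plot blank-corrected cumulative release. Released plus remaining should roughly match your starting amounts. If possible, try one SEM control overnight in acetate first, after imaging it. If much dissolves, use MES at pH 6 instead.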